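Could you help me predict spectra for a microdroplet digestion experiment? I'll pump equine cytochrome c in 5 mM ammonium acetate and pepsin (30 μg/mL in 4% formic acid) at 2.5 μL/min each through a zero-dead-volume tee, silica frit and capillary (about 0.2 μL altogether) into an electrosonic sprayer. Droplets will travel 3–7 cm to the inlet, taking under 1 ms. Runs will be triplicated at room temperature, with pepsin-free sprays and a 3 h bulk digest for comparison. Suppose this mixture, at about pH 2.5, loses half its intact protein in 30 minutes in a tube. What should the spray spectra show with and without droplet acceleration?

I'll start with the time the sprayed sample spends reacting before it becomes droplets, since pepsin begins working at the tee and the pepsin-free control cannot subtract that. At a combined 5 μL/min, 0.2 μL takes 2.4 seconds, thousands of times longer than the flight. However, a 30 minute half-life gives a rate constant of roughly 0.0004 per second, so only about 0.1% is digested in the line. Even a tenfold longer residence, allowing generously for holdup in the frit, gives only 1%. That could explain trace peptides, but not substantial digestion.

Next I ask whether the comparisons differ in anything besides digestion. The pepsin-free spray needs the same formic acid, because acid unfolding shifts the charge envelope by itself. Peptides and intact protein also ionise differently, so their intensity ratio will only approximate conversion. That affects a calculated acceleration factor, but is unlikely to make 0.1% cleavage look extensive.

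Without acceleration, a millisecond of flight adds only about 0.00004% digestion. I would expect spectra essentially matching the pepsin-free spray at every distance: intact, acid-unfolded cytochrome c of about 12,360 Da, at roughly 10+ to 19+ (m/z 650–1,240), with at most trace peptides. The 3 hour bulk digest spans six half-lives, so it should be dominated by peptides, with roughly 2% of the protein intact.

With strong acceleration, the intact envelope should shrink and peptic fragments should appear, including some carrying the covalently bound haem, probably increasing from 3 to 7 cm. Losing 10% within a millisecond requires roughly a 300,000-fold acceleration, and losing half requires about two million-fold, while a thousandfold enhancement would still look undigested. If you see substantial digestion, ordinary reaction in the tee, frit and capillary cannot account for it, and you can reasonably attribute it to the spray.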